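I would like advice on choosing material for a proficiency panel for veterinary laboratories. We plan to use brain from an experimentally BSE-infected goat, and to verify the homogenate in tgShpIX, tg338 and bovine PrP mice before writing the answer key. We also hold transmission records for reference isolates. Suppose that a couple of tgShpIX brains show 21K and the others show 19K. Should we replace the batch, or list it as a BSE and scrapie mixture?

Keep the batch, and write the key from its transmission across all three lines together with individual blots. Experimental goat BSE itself yields 21K in a minority of tgShpIX mice, so those brains would not demonstrate a mixture. PrP overexpression or genetic background may be responsible.

Calculate efficiency per line as the proportion positive times a survival score. Means below 200 days earn 1.00, the 200s earn 0.83, the 300s 0.67, the 400s 0.50, the 500s 0.33 and anything longer 0.17. First confirm that your BSE reference keeps a wide tg338 deficit, approached by no scrapie, when means are moved by their standard errors.

For the batch, expect tg338 to trail both other lines by about 0.5 or more. Then look for mostly diglycosylated PrPSc in the bovine PrP brains, since 19K alone is common with scrapie there.

The profile is unproven for mixtures, so do not use it to certify purity. Hold the batch back if the findings conflict. If they agree, enter it in the key as BSE.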